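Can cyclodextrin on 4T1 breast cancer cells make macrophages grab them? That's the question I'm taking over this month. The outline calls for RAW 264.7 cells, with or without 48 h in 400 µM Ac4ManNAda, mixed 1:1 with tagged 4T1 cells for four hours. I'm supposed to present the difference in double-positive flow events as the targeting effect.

I can't call that difference targeting. The labeling alone activates these macrophages, with CD86, F-actin and motility approaching what LPS gives, although nitric oxide stays uninduced the next day.

I'll check CD11b and CD86 with amantadine-only and ManNAc-only controls. Above all, I'll hold the macrophages constant, dividing one labeled preparation among plain 4T1, tagged 4T1 and tagged 4T1 pre-blocked with excess amantadine. Plain targets set my baseline. Since blocking leaves some binding, I'll present the blockable capture above that baseline as a conservative measure of recognition.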